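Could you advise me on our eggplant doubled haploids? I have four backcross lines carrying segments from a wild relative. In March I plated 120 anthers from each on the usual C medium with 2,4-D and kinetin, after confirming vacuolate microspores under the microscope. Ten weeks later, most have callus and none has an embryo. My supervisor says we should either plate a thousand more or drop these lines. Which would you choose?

I would do neither yet. Your staging is sound, and the medium itself may be steering these genotypes into callus. Plate fresh anthers on auxin-free, half-strength MS with vitamins (2.2 g/L), containing 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Give them eight dark days at 35 °C, then 25 °C with 16 hours of diffuse light daily. Lines that only callus on C can give direct embryos within a month this way. Support comes from just one family, so run three dishes of 15 anthers per line on each medium, and let embryo counts decide.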